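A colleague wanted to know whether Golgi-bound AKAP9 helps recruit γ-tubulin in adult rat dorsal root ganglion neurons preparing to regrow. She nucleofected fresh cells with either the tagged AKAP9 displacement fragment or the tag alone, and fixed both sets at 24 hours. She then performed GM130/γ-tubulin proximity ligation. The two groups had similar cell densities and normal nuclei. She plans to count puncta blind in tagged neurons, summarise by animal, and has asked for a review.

Her approach is sound. The fragment becomes a problem in regrowth recordings lasting several days, when falling viability can masquerade as failed initiation and marked CRISPR knockout is the better choice. These cells were fixed at 24 hours, within the period when the fragment is useful, and their later health cannot affect the measurement. Switching to knockout would gain nothing, since depletion cannot be assumed so early. She should count the puncta as planned, compare the time-matched groups, and interpret any reduction as evidence that Golgi-bound AKAP9 supports γ-tubulin recruitment.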